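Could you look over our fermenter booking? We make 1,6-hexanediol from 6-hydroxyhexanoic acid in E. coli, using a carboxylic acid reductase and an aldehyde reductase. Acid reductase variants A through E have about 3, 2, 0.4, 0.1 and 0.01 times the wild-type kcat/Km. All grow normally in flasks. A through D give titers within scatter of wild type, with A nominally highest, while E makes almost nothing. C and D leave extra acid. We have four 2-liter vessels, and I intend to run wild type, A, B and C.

I would run wild type, A, C and D. E has clearly failed, and B mostly repeats what A will tell you.

D is the important addition, because it maintains titer on a tenth of the efficiency. Your pathway passes through a reactive aldehyde, and the vessels may drive enough flux for the faster enzymes to overwhelm its removal. That would hurt growth and send aldehyde back to acid at the expense of ATP and NADPH. D's extra acid in flasks therefore says little about how it will finish in a fermenter.

Before inoculating, calculate kcat × S/(Km + S) at low and high plausible substrate concentrations. Confirm that D remains slowest and C still bridges the gap to wild type.

During the runs, sample diol, acid and cell density, plus aldehyde if you can. Should D grow and convert better, try wild type under a weaker promoter as an independent check. There is too little evidence to promise that D will win, so repeat whichever does, and put it through fed-batch before making further mutations.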